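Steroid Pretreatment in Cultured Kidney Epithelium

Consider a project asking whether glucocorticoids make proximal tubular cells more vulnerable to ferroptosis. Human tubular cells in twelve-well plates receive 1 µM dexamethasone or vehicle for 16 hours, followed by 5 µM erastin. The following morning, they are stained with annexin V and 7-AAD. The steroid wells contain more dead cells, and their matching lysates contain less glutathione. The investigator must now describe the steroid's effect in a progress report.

Reporting that dexamethasone promotes ferroptosis could give the wrong direction for a harvest made that same evening. Treated cells can show more death at 16 hours of erastin but less at 24, because controls overtake them. Glutathione depletion favors early death, while receptor-dependent ferritin induction appears to protect later by withholding the iron that drives lipid peroxidation.

Keep pretreatment fixed, and harvest parallel wells from the onset of death until most controls have died. Count double-negative cells as viable. For every replicate and time, calculate R = viable fraction with steroid and erastin / viable fraction with vehicle and erastin. Claim reversal only if there is a treatment-by-time interaction and R moves from below 1 to above 1. Confirm late protection by LDH release and C11-BODIPY oxidation, and check that ferrostatin-1 and deferoxamine rescue death.

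In both phases, measure ferritin heavy chain and labile iron alongside glutathione, including steroid-only wells. Evidence for reversal comes from one cell line, and the iron explanation is correlative. Establish the timing locally, then test whether ferritin knockdown removes protection.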